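A hasty reader, learning that the yeast ADH2 promoter drives strong expression on ethanol, would expect the same when a minimal-medium culture exhausts its glucose and consumes its own ethanol. Expression is actually weak, possibly because protein synthesis is by then limited. Knowing an organism's present surroundings is not enough to predict its behaviour.

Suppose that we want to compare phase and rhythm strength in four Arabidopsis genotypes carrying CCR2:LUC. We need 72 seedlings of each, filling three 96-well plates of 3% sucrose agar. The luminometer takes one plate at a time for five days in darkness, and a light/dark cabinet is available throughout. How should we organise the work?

A queue gives samples different pasts, and the physiological effects can outlast the wait. Darkness is the common destination here, as ethanol was for the yeast, and time in the cabinet is the route. If all plates were loaded together, genotypes recorded later could seem to have defective clocks.

The direction is a particular fact about seedlings, and its cause is unknown. Over the first three light/dark cycles in the wells, phase slips by about an hour per cycle and damping increases, until roughly a quarter of the traces cannot be fitted.

Sow three batches a week apart, and entrain them on growth plates. At six days old, transfer 24 seedlings per genotype late in the light period, and start recording at that dusk. Report each genotype's failed fits, and enter them as 1 when averaging relative amplitude error.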